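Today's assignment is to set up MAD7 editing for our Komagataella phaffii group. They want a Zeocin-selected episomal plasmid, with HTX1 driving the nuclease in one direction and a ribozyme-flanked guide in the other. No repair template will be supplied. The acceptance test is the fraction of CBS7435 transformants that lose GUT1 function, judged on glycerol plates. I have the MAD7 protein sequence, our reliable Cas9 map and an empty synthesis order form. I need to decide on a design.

I should order a validated human-optimized MAD7 sequence joined to the nuclear localization signal of K. phaffii Set7, treating the two as one part. Copying our Cas9 map would give me SV40, and with that signal I should expect hardly any mutants.

The insert will run from full-length MAD7, minus its stop, through the in-frame Set7 signal to a stop codon. I must not paste the protein into the vendor's optimizer. A fresh human optimization might edit most colonies or only a minority, so I need the exact validated DNA, with reoptimization forbidden. My fallback is the developer's E. coli-optimized gene with Set7. I will use the developer's E. coli guide scaffold too, although that matters less.

These preferences have little testing beyond one vector and locus, so my own pilot decides. I will score 40–70 random transformants on glycerol and sequence several. Weak editing means revisiting the signal and coding sequence along with the guide. Far fewer colonies than with empty vector would suggest toxicity. Even a good GUT1 result will not guarantee other targets.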